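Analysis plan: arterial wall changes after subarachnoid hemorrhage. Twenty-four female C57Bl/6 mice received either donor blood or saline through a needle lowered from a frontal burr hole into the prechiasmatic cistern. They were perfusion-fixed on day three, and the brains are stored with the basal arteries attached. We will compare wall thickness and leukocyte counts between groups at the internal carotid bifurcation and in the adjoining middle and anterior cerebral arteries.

We will take the standard block centered on the bifurcation.

That block can be too distal when hemorrhage is induced with an endovascular filament and the aim is to capture the tear. In C57Bl/6 mice, the filament usually appears to exit the proximal intracranial internal carotid, probably because it cannot follow the sharp bend just inside the skull. Collection must then begin at the carotid canal. Our mice received blood by cisternal injection, so nothing traveled through that bend and there is no filament tear to find. The stored brains contain the segments we need.

1. Code the specimens to conceal treatment.
2. Remove each bifurcation with equal lengths of its branches.
3. Cut transverse sections at fixed distances from the branch point, rejecting oblique profiles.
4. Measure wall thickness and count stained leukocytes in each segment.
5. Average sections within each segment and mouse, treating the mouse as the experimental unit.

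We will report differences between the blood and saline groups with confidence intervals.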